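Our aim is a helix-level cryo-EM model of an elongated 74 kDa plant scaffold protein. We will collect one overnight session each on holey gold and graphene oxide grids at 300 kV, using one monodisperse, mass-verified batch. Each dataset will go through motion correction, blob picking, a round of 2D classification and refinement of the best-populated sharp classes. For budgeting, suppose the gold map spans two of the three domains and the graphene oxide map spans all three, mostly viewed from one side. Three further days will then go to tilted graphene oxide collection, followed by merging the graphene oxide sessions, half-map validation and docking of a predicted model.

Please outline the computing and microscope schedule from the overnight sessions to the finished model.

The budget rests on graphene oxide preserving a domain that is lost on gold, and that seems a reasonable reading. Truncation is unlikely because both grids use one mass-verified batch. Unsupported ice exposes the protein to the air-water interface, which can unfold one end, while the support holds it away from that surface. Such damage need not reach every molecule, however, and refining only well-populated classes shows just the majority. Could the rejected particles hold the views we are about to spend three days collecting? Molecules in unsupported ice have no reason to share the pose favoured by graphene oxide. There may be few intact ones, but tilting sacrifices scarce signal at 74 kDa, so I would look first.

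Allow days 1 to 5 for both overnight sessions and separate processing. Through day 9, take all the gold picks, set aside the large two-domain classes and repeatedly classify the rest in 2D with more classes, retaining sharp three-domain averages however small. Compare their orientations with those on graphene oxide and merge if they fill gaps.

Days 10 to 12 then go to untilted gold, sized from the intact yield per micrograph. Only if the search adds no views would I test a modest tilt instead. Refine through day 19, validate directional resolution by day 21, and finish docking by day 26.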